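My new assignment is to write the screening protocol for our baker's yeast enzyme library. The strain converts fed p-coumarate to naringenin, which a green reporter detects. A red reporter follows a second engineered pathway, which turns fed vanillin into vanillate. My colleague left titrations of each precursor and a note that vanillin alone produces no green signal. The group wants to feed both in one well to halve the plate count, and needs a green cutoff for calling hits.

I could take the cutoff from the p-coumarate titration, but that assumes vanillin does nothing while naringenin is being made. A dark vanillin-only well cannot tell me that. Processing a second substrate might shift uptake, regulation or cell physiology and brighten ordinary clones into false hits.

Quinate amplifies a benzoate-driven sensor response in Corynebacterium glutamicum ΔcatB without becoming the ligand. That is thin grounds for predicting anything in yeast, so I have to measure both direction and size.

I'll give the parent strain four treatments: nothing, p-coumarate (A), vanillin (B) and both. I need unsaturated doses, growth records, independent cultures and cytometry means for both colors. For green, my test is E = (F_AB − F_B)/(F_A − F_none). If E is close to 1 with tight replicates, the existing curve will serve at those doses.

Otherwise, I'll set the cutoff from co-fed parent cells. I can try less vanillin, but must retest each dose. To trace the cause, I'd drop the red reporter, then knock out a candidate connecting enzyme, repeating all four treatments and recalibrating afterward. Hits will still need LC-MS confirmation.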